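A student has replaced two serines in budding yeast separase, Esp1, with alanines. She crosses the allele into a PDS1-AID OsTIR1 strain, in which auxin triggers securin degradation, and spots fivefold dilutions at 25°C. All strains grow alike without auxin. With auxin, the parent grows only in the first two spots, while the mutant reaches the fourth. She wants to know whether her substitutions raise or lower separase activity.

**What is the usual reading, and its flaw?** It equates depletion with deletion, which impairs separase activation, so rescue suggests a stronger enzyme. But leftover securin may activate separase without restraining it, making cells sick from excess activity.

**Which control settles the direction?** Compare the parent carrying centromeric wild-type ESP1 with the parent carrying empty vector, on auxin.

**What follows for her allele?** If extra ESP1 worsens growth, her better-growing mutant is less active. If it rescues, that reading does not apply. If nothing changes, the assay remains uncalibrated.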